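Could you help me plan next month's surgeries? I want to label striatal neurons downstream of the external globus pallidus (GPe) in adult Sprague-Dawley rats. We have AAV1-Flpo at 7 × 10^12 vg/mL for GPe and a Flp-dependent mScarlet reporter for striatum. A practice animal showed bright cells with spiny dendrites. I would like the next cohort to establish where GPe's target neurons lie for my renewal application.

Keep the design, but budget for a test of direction. Striatum projects heavily to GPe, so some bright cells could reflect retrograde AAV1 uptake. Your conditions appear to label mostly recipients anyway, though experience elsewhere is mixed and you should confirm that locally.

1. In the main group, inject the reporter a week after Flpo and wait more than two weeks.
2. In a second group, put 5% FluoroGold into the same GPe site at least four days before perfusion. Expect similar cell densities in matrix and striosomes.
3. Trace GPe axons separately, confirming VGAT rather than VGluT1 or VGluT2 in boutons. Expect about fivefold enrichment in matrix.
4. Stain for mu-opioid receptor, count striosomes and equal adjacent matrix areas within the reporter's spread, and compute matrix/(matrix + striosome) per animal.

The deciding result is whether mScarlet shifts strongly from the FluoroGold pattern toward the boutons. If so, write "putative GPe recipients." Also check that a constitutive reporter in the same capsid labels striosomes, because viral preference for matrix could mimic that shift.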